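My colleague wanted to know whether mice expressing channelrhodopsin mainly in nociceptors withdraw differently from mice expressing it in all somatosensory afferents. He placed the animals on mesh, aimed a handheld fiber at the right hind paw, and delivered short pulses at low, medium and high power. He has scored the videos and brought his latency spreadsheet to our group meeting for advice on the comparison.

Most people would first plot mean latency against power for each line. That could understate the difference, because every pulse starts abruptly and synchronizes afferent firing. Lines that resemble each other under pulses can separate under slowly rising light, in consistency as well as speed. He should test both waveforms.

1. Mount the fiber and fix the spot size, since a hand cannot hold sustained illumination steady.
2. Estimate each mouse's 50% threshold with 100 ms pulses, five at each of five intensities. Begin low, as thresholds can lie under 0.5 mW/mm² with a 5 mm spot. Follow with three pulses at each of several levels above threshold.
3. Program I(t) = Imax × t/T with T = 15 s. Record throughout, and cut the light at withdrawal.
4. Pilot Imax until the faster line withdraws at roughly 1–2 s, then apply that ramp to every group.
5. Deliver at least seven ramps per mouse, counterbalanced with pulses. Wait at least two minutes between trials, filming licking and guarding. This spacing and the pilot target are starting points.
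6. Plot cumulative latencies by waveform, identifying individuals. Censor nonresponses at the cutoff and report how often they occur.
7. Compute each mouse's median ramp latency and coefficient of variation (SD/mean), and compare lines with mice as the replicates. This is the central analysis, because pooling confuses erratic individuals with differences between animals.
8. Split pulse latencies at the histogram's trough, near 75 ms, and report the proportion and latency of each cluster.
9. Verify that the paw remained lit during late responses, particularly on his mesh floor. Look for drift over trials, and run full ramps on opsin-negative mice to exclude heating.

The evidence for ramps is still thin, and they may not distinguish his lines. Opsin desensitization also complicates interpretation. Finally, he should not equate later withdrawal with less pain, since it can come with more licking.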